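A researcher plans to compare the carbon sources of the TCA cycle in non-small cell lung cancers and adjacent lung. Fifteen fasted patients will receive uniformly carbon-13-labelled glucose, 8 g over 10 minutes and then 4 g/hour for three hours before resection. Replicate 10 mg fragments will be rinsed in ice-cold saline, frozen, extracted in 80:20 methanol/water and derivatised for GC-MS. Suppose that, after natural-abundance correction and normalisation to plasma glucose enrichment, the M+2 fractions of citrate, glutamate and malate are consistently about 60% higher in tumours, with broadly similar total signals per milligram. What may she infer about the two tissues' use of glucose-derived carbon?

Let's draw the route: labelled glucose becomes M+3 pyruvate, pyruvate dehydrogenase makes M+2 acetyl-CoA, and that gives M+2 citrate, glutamate and malate. Both tissues come from the same patient, so the plasma glucose normalisation cancels in their ratio. What else differs between them?

We are measuring fractions, so a smaller tumour pool could label faster with the same glucose input. To explain a 1.6-fold difference, tumour pools would need to be nearly 40% smaller even during the earliest, linear phase of labelling, and smaller still as labelling approaches a plateau. We have three hours of infusion and similar signals per milligram. Those signals are only approximate measures of pool size, but a hidden deficit that large across all three metabolites is unlikely.

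Next, lung and tumour contain different amounts of blood, which rinsing will not fully remove. Could unlabelled plasma metabolites dilute the lung signal? They would need to supply roughly 40% of it. Plasma citrate might contribute a little, but glutamate and malate are far more concentrated in cells, and they show the same difference.

Finally, sharing a blood supply does not mean that the tissues take up label in the same form. The body converts infused glucose into labelled lactate, which tumours may use more readily than lung. Over three hours this could be a substantial route, and normalising to glucose does not remove it. It limits any claim about direct glucose uptake, although the carbon is still glucose-derived.

She may therefore infer that glucose-derived carbon makes a larger relative contribution to TCA cycle intermediates in the tumours than in adjacent lung, consistent with entry through pyruvate dehydrogenase. That carbon may arrive as glucose or through circulating lactate. The 60% describes enrichment in the sampled tissue and does not establish a 60% higher absolute rate of glucose oxidation.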